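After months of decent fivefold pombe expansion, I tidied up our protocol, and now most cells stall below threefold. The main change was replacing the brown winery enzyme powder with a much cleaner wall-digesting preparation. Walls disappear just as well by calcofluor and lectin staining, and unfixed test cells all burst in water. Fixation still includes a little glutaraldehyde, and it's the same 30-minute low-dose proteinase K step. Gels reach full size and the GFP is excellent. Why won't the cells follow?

Your cells are probably underdigested now. Crude winery enzymes such as Lallzyme MMX often contain proteases, which were likely loosening the glutaraldehyde-crosslinked interior. The clean preparation removes the wall but leaves that job to a mild proteinase K step. The excellent GFP fits this. Treat the two digestions as one combined protease dose, and titrate again whenever either changes.

Split one gel and compare your current digestion with two hours, four hours and overnight, plus a fivefold higher dose. Alongside, treat cells from the same fixation with the old powder, with and without a protease inhibitor such as PMSF. The mechanism isn't proven, but rescue only without inhibitor would support it.

Choose the mildest condition where cell width scales with the gel. To protect the GFP, avoid detergent before wall digestion and add 0.05% fresh glutathione during gelation to scavenge radicals. If GFP still fades first, recover it with anti-GFP staining, applied before embedding, or reduce the glutaraldehyde. The old powder, without inhibitors, will keep experiments moving meanwhile.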